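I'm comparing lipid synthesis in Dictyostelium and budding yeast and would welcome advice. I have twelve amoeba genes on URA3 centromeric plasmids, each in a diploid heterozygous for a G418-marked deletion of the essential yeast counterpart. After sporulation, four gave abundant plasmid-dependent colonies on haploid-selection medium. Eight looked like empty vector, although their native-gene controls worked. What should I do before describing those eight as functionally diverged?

Most people would repeat the plating and trust a second negative. Yet the same background could hide weak rescue again, and your controls demonstrate only that strong rescue shows up. This assay may lose about a third of working replacements and can miss native genes too.

Instead, dissect tetrads from all eight, plus both controls, on nonselective agar. After about a week, look for third or fourth survivors, however small. Empty vector should leave two at most. Replica-plate to identify rescued spores, which are G418-resistant, grow without uracil, and cannot grow on 5-FOA. Begin with twenty tetrads each, adding more until roughly fifteen wild-type spores carry plasmid.

Repeated rescue means complementation, which is partial if colonies stay smaller than with the native gene. No rescue, alongside successful native rescue, means noncomplementation, though expression, localization, or codons could explain that without functional divergence. If either control misbehaves in tetrads, withhold judgment.

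Support for that miss rate is slim and labs disagree, so list both assays separately and see whether it holds for your genes.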